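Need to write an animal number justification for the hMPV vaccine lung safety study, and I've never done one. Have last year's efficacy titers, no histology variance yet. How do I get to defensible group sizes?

Power the study on lung histopathology, using a borrowed variance that you clearly label as an assumption. I'd expect to land at about 12 animals per group. Last year's titers can't supply that variance, but they can identify a vaccine dose that allows breakthrough infection, which you need to test for enhancement.

- Choose one primary endpoint and comparison, usually alveolitis scored 0 to 4 in vaccinated versus mock-vaccinated animals after challenge.
- Agree with your pathologist on the smallest increase that matters. One grade is a reasonable start.
- Take the SD from your contract lab's historical controls or published formalin-inactivated hMPV studies in your species. RSV data scored the same way are an acceptable substitute.
- Run a two-sample t test calculation in G*Power at 80% power and two-sided alpha of 0.05, then add 15% for a rank-based analysis. For one grade, SDs of 0.5, 0.75 and 1.0 give about 7, 12 and 20 per group.
- Count every group: full dose, one or two partially protective doses, challenged mocks, a formalin-inactivated positive control and prior infection. Around six unchallenged animals will do for background.

You could adapt this wording: "Twelve animals per group provide approximately 80% power to detect a one-grade difference in alveolitis by two-sided Mann-Whitney test at alpha 0.05, assuming an SD of 0.75 from [source]. Six challenged groups and six unchallenged controls require 78 animals, plus [number] for expected losses. Animals will be randomized, balanced by sex and scored blind, with virology and histology taken from the same lungs."

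If the comparison must use only infected animals, divide by the expected breakthrough rate, so 60% breakthrough means 20 in that group. If you can't find a credible SD, request a pilot of six mocks and six positive controls, with main study numbers confirmed by amendment. First, though, ask whether anyone kept lung blocks from last year, since scoring those could give you an estimate without new animals.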